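Anyone imaging a young mouse's cortex would naturally assume that a synaptic spot in a new place is a new synapse. But these spots travel. Compare daily pictures, and each wanderer becomes a loss and a gain, exaggerating turnover.

A malaria geneticist might likewise assume that a gene which resists disruption is essential. Yet constructs sometimes fail on dispensable genes, and keep failing however often you try, so the essential list grows too long. Both researchers have left mundane exceptions nowhere to go except among the discoveries.

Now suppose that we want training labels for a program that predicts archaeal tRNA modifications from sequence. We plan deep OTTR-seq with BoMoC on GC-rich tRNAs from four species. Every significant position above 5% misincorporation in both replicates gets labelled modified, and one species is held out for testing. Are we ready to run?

Look at what earns a label. A miscopied ordinary base will be recorded as an event, like the wandering spot, and will return in each replicate, like the bad construct. With this protocol, apparently unmodified G and C often clear both 5% and a base-specific significance test. Our program would be learning noise.

So first make the cutoff depend on the base: above 10% for G and C, above 5% for A and U, with adjusted p below 0.05 against that base's background. Mark the remaining significant sites moderate-confidence, and withhold them from the training labels.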